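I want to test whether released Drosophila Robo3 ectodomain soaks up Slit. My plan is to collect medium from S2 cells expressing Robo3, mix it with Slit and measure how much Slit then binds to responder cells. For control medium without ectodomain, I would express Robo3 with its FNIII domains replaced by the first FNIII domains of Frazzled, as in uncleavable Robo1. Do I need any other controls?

You need a different negative control. In culture, that replacement leaves Robo3's cleavage pattern unchanged and abolishes detectable binding to RPTP69d, which raises surface Robo3. Your control medium might still contain ectodomain.

My first try would be to map the cut and alter a few residues around it. Express that mutant and wild type, each with and without RPTP69d. Blot lysates and medium, test co-immunoprecipitation, and divide surface-biotinylated Robo3 by input. Use the mutant in your Slit assay only if it releases less ectodomain, still binds RPTP69d and still rises at the surface in response.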